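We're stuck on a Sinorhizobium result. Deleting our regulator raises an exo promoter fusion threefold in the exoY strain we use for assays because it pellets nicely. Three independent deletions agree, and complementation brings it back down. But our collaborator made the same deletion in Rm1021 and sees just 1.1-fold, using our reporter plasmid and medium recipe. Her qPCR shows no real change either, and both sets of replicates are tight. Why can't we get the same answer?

Most likely you're both right, and the effect depends on the exoY background. ExoY starts succinoglycan synthesis, so losing it changes the envelope and precursor pools, which could alter signalling to exo promoters, for example through ExoS/ChvI. Your independent deletions and complementation establish the effect in that strain only, while her qPCR argues against a reporter artefact.

Next likeliest is another difference between the parents, such as a suppressor, expR status (Rm1021 is disrupted) or polarity of an exoY insertion on exoF and exoQ. Differences in aeration or harvest density come third.

Swap strains and run all four side by side at matched growth phase, with qPCR on your pair too. Compare absolute values, since Rm1021 may already be at your derepressed level. If the difference follows the lab, match culture conditions. If it follows the strains, restore exoY in your pair, confirm Calcofluor fluorescence, and make an in-frame exoY deletion in hers. Losing the effect in yours and gaining it in hers would settle it. Otherwise, sequence both parents and her mutant.

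Meanwhile, treat Rm1021 as the wild-type result and report the threefold as specific to your strain. For a phenotype in Rm1021, try nitrogen limitation, which stimulates succinoglycan production. Diluting viscous cultures in saline and spinning harder should get you a usable pellet.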